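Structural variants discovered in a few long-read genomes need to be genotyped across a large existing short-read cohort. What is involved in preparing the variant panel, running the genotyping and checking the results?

Build a panel of sequence-resolved variants, genotype it with a graph-based tool, and test against samples with both data types.

Call variants against the cohort's reference, ideally from phased assemblies, or otherwise with Sniffles2, merging redundant calls with Truvari. With phased assemblies, I'd use PanGenie, keeping nearby SNPs because they inform the genotypes. Paragraph suits unphased calls and existing BAMs. Pilot 20 to 50 samples to measure cost and accuracy. Below roughly 10×, consider imputation from SNPs.

Check concordance by variant type, size and repeat content, leaving each test genome out of the panel. Flag sites with over 10% missingness, excess heterozygosity, Mendelian errors or batch effects. Expect weaker results for duplications and tandem repeats. In human Illumina data, even distinctive junctions there can be poorly sequenced, so distrust reference genotypes at sites where known carriers have few error-free reads across the assembled junction. Remember that a few discovery genomes will miss most rare variants.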